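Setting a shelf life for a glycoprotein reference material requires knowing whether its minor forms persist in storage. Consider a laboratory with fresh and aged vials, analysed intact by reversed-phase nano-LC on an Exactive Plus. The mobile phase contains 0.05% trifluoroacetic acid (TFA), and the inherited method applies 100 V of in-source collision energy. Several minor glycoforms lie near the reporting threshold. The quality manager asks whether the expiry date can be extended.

The method relies solely on the source to shed TFA. On this instrument, even 100 V may leave adducts at roughly a third, so a minor glycoform can seem to vanish because its signal is divided.

Reanalyse both sets of vials using All Ion Fragmentation (AIF) at 10 eV. Despite the smaller number, this collision-cell setting can reduce adducts about tenfold and strengthen signal severalfold. Since supporting evidence is sparse, confirm the benefit in triplicate by measuring parent peaks and their satellites at n × 113.993/z, for n from 1 to 3 and charge z.

For nearly complete removal, combine AIF with 0.05% difluoroacetic acid as the only additive, accepting some loss of resolution. Reselect charge states and substitute 96.002 in the formula. Diluted or blended TFA continues to form adducts.

Check especially that AIF adds no sialic acid loss (291.095 Da), which could be mistaken for ageing. Base the expiry comparison on glycoforms whose isotope patterns are clean and exceed a fixed threshold in every fresh-vial replicate.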